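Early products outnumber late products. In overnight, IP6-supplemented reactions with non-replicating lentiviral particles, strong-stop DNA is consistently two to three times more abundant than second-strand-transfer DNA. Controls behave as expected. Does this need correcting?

No, that's a normal result for a reaction that is working well. Strong-stop DNA is made first, and some cores stall or break before second-strand transfer, so early products should outnumber late ones. Getting a third to a half as much late DNA is good efficiency.

Your actual completion rate may be higher than the ratio suggests. The usual strong-stop primers amplify R-U5, which is present in both LTRs of finished viral DNA, whereas the late amplicon occurs once. Fully completed molecules can therefore give a ratio of two by themselves. Small differences between standard curves also contribute, since two- to threefold is only about 1 to 1.6 cycles.

Keep the conditions as they are and report both copy numbers, with the late-to-early ratio alongside. I wouldn't apply a correction for LTR number, because the reaction contains a mixture of intermediates with one or two copies. Just state where the amplicons lie. If you use one plasmid as the standard for both assays, make sure the calculation reflects how many copies of each target it carries.

The ratio also makes a handy check between runs. If it climbs to tenfold or more while early products hold steady, suspect reduced capsid stability and look at the IP6 stock and permeabilization first. For now, carry on with your experiments.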